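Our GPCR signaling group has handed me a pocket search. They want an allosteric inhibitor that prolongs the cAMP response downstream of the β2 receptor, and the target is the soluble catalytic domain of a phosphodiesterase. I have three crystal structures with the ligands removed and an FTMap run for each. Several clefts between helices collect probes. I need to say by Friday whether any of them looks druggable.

Can I use the usual bar of 16 probe clusters? It fails for allosteric pockets inside a GPCR's helical bundle or on its intracellular face, where potent ligands can bind at about half that count. There I would shortlist by top-three rank, pool neighboring hot spots and add FTSite.

But the receptor here is only upstream biology. What I mapped is a soluble enzyme, the kind of protein the bar was developed for. I will apply it as usual and report clefts whose main hot spot reaches 16 as likely to be druggable.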